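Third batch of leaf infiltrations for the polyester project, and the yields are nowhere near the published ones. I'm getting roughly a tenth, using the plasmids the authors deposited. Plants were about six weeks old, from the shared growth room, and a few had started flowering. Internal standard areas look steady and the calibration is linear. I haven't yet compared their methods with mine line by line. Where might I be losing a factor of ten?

The plants are my first suspect, since flowering benthamiana often expresses much less. Use four to five week old plants without buds, infiltrate young, fully expanded leaves, and harvest only the infiltrated area.

Before that, check the paper's units, because dry versus fresh weight alone gives almost exactly tenfold. Check your dilution factors too, then compare harvest day, P19, Agrobacterium strain and OD, and any helper genes or substrate feeding. If you're making cytosolic PHB, look for a second infiltration too, since it accumulates slowly and can need nearly two weeks.

Next batch, run young and old plants together with a GFP patch on each. Dim GFP only in old plants implicates age, while dim GFP throughout suggests the cultures or growth room. If it's bright but yields stay low, spike polymer into control leaf, since a steady internal standard won't reveal incomplete depolymerisation. With good recovery, sequence the plasmids and ask the authors for their typical yield.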